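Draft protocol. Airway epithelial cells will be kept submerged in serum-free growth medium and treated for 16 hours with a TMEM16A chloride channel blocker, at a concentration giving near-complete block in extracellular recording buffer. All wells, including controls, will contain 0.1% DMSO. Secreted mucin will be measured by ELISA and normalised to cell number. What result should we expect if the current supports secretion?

Comments. Solvent effects are the usual objection, but equal DMSO in every well answers it.

The open issue is that the dose is justified in one fluid and used in another. Compounds can lose activity on such a transfer, possibly through binding or chemical change. Mucin should fall if block persists, but if your growth medium weakens the drug, you may see little difference and wrongly exclude TMEM16A.

Serum-free medium can strip much of a blocker's effect in minutes. That rests on slim evidence from a different channel, so find out whether it applies here:

1. Prepare doses from the buffer concentration to several tens of times higher.
2. Make each in fresh buffer, in medium incubated for 15 minutes, and in medium incubated with cells for 16 hours.
3. Measure block in voltage-clamped TMEM16A-expressing cells, including a drug-free medium control.
4. Assay mucin up to a dose that blocks strongly at 16 hours, checking any raised dose on cells lacking the channel.
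5. Report unchanged mucin as inconclusive unless that block is verified.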